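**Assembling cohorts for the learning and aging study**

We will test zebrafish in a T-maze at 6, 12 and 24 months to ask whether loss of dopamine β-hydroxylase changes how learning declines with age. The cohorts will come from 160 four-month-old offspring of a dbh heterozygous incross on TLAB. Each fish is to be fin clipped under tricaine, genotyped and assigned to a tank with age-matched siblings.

Most people would reach for the standard 0.16 mg/ml tricaine, since these mutants develop normally. However, dbh−/− adults often die after clipping at that strength, while they survive half of it. This has been seen with one allele on TLAB, though never formally tested.

1. Prepare 0.08 mg/ml for the entire session. About 40 of these fish should be homozygous, and you won't know which until after PCR.
2. Confirm that each fish is unresponsive before cutting, because it remains uncertain whether the weaker bath is enough for siblings.
3. Clip promptly, handle gently and transfer straight to clean system water. These habits make sense whatever causes the deaths.
4. Enter anesthetic depth, exposure time, recovery and deaths against each fish's number before genotyping, so that expectations can't color the record.
5. Sort the entries by genotype, because good overall survival can hide losses in the mutant quarter.
6. Halt and consult the veterinarian about anesthetic and handling if fish remain responsive or deaths cluster in homozygotes. If depth is adequate and homozygotes live, start later cohorts at 0.08 mg/ml too.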